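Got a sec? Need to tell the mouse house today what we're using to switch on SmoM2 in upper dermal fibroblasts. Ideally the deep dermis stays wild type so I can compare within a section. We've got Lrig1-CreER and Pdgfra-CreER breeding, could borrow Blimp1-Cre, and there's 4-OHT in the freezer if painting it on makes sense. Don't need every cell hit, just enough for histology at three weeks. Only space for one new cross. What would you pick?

I'd use Pdgfra-CreER with a low dose of topical 4-OHT. Lrig1-CreER at E16.5 gives a better upper dermal bias, but reaches reticular fibroblasts when induction is efficient. It also hits keratinocytes, where SmoM2 causes basal cell carcinoma-like growths that would confound any dermal phenotype. Blimp1-Cre is constitutive and active in too many other tissues, including the germline.

The catch is that Pdgfra is expressed throughout the dermis, and painting won't guarantee that the deep layer is spared. Aim for a sparse mosaic, so you can also compare mutant cells with wild-type neighbours at the same depth.

While the cross breeds, pilot single applications of roughly 1, 10 and 100 µg in 20 µl ethanol on a small back patch, if you have the driver on a reporter. Otherwise, titrate in the first litter. Use your intended induction age, harvest after a week and take the lowest dose giving enough upper cells. House treatment groups separately, since grooming spreads the drug, and include vehicle and treated Cre-negative controls.

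Confirm depth with anti-GFP staining for the SmoM2 YFP tag, because native fluorescence is weak and tomato reporters overestimate recombination.

If sparing the deep dermis is essential, try Lrig1-CreER with one low E16.5 dose and check depth in the first litter, accepting likely epithelial lesions and dermal hits mainly in papillae and arrector pili. Otherwise, ask for Pdgfra-CreER males crossed to homozygous SmoM2 females.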